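To detect curli, a bacterial fiber, on an immunoblot, one must first break it into subunits with formic acid. A single treatment usually serves for cultures, but gut samples can look negative until treated three times, possibly because tissue debris shields the fibers.

Magnetic resonance studies of fungal walls use a dissolved radical to amplify the signal. Soaking can achieve nothing where grinding succeeds, probably because the radical needs help to get among the packed polymers. In both methods, abundant material seems to escape detection by being inaccessible.

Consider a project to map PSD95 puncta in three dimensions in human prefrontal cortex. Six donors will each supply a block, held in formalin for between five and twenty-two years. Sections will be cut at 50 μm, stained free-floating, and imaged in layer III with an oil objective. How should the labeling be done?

This reagent must also work its way into a close-knit solid, and any target that it misses will seem absent. Antibody takes the place of acid or radical, and cross-linked cortex that of debris or wall. Even after 72 hours, PSD95 labeling can be faint or shallow, perhaps through slow diffusion or depletion, so the map would show too few synapses.

Unlike the other specimens, this one must stay intact. Fortunately, renewing the primary often suffices, with no retrieval or clearing. Expose sections in buffered saline to ultraviolet light for 18–24 hours to lower autofluorescence. Permeabilize, block, and shake in primary at 1:200–1:250 for 72 hours at 4 °C. Replace it with fresh solution for another 72 hours, then wash and apply secondary for two hours. Inspect stacks from the oldest block, and move to three rounds if the center remains dim.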